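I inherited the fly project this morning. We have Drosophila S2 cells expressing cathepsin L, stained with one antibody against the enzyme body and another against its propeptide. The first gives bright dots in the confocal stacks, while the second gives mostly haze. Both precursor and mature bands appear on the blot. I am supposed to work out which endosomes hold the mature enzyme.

The usual move would be to call every dot without propeptide signal mature, but that also counts precursor whose propeptide is hidden by folding or a partner. The blot cannot reassure me, because denaturation uncovers such epitopes.

Above all, I need cells with precursor and no mature band on a reducing blot. I will screen related lines, and I won't trust an inhibitor without blotting.

I'll stain and image both populations identically, with three independent cultures each. For each antibody, I'll calculate 100 × standard deviation / mean intensity over the cytoplasm in summed stacks, excluding nuclei, plus three-dimensional Pearson's correlation with an endosome marker.

If the antibodies disagree in the control too, or I find no control, I can only report dots lacking accessible propeptide, which could hold mature enzyme, masked precursor, or both. If they disagree only where cleavage occurs, I'll confirm by blotting isolated endosomes.

Masking is only a possibility for this protein. Blots can miss trace cleavage, and I need knockout cells to exclude off-target dots.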